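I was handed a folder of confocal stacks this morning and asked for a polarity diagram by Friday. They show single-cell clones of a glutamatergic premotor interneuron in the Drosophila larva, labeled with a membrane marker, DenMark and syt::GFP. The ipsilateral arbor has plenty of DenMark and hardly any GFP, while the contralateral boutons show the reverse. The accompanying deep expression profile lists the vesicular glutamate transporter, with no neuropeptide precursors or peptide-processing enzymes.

My diagram will rest partly on an absence of syt::GFP, so I should consider what that absence means here. It is unreliable in peptidergic cells, where the reporter can travel mainly with dense-core vesicles. Bright boutons in those cells may say nothing about clear-vesicle synapses on another branch.

This neuron makes neither peptide precursors nor the enzymes to process them. There is no peptide pool for the reporter to follow, so I can take the bright boutons as evidence that it labels ordinary synaptic vesicles. The standard reading applies, and the folder has what I need.

1. I will trace each clone in the membrane channel and confirm that both arbors join the same soma. A stray axon from another cell could make a dendrite look mixed.
2. I will outline the ipsilateral arbor, the contralateral boutons and the connecting neurite using that channel alone, so that the markers do not bias my boundaries.
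3. I will check that acquisition settings match, subtract local background and measure both markers relative to the membrane signal. Otherwise, thick branches could look enriched simply because of their size.
4. I will count discrete GFP puncta in each region. A weak, even glow along the primary neurite probably represents protein in transit, so I will leave it out.
5. I will call regions with DenMark and no puncta input, and regions with puncta and little DenMark output. Then I will check that the assignments agree across clones.

If the pattern holds throughout the folder, Friday's diagram will show ipsilateral input and contralateral output. The legend will state that these are marker-based assignments. I see no reason to request another reporter cross or electron microscopy for this job.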